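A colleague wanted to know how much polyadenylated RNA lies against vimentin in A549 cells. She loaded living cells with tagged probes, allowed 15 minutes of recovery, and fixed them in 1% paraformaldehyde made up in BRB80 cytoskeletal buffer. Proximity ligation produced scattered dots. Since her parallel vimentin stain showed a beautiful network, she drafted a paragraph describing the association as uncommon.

That conclusion is premature. Paraformaldehyde can depress ligation signal while leaving immunofluorescence beautiful, and BRB80 does not rescue it. With hybridization already finished, the protein should decide the fixative. She should give sister coverslips 10 minutes in cold methanol and 2 in cold acetone, which should reveal more contacts with similar probe signal. She should then judge the two preparations on ligation dots divided by probe volume, confirming that RNA is retained and that untagged probes or vimentin depolymerization leave almost no dots. This check matters because the advantage is not established across antibodies and cell types.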